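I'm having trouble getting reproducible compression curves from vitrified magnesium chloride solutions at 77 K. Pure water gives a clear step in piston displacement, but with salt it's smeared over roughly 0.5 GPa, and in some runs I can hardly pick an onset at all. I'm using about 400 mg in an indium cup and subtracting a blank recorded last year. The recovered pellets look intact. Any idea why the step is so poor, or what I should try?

The smearing is probably real. Magnesium chloride pushes water towards a high-density structure, leaving less to collapse and a wider range of local environments. A concentrated glass may show no step at all. The scatter between runs is more likely fixable, and I'd check these in order:

- Freezing may vary. Dilute solutions plunged in bulk form ice plus concentrated glass, even when the pellet looks intact. Diffract an uncompressed sample, and standardize cooling or hyperquench if you find ice.
- The old blank may no longer match, which matters for a weak step. Record a new one with the same indium mass, pistons and rate.
- Friction and voids broaden the response. Check for scoring, enclose the sample fully in indium and precompact to about 0.2 GPa.

The quickest test is a fresh blank, pure water and one salt sample on the same day, all at about 20 MPa/min. If water stays sharp, the press is fine. Then recompress the salt sample without unloading it from the cell. Irreversible densification should be absent the second time, giving you a matched baseline.

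Report the peak position and width of the smoothed derivative of displacement against pressure instead of an onset. If no peak emerges, halve the concentration and compare diffraction halos before and after pressing.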